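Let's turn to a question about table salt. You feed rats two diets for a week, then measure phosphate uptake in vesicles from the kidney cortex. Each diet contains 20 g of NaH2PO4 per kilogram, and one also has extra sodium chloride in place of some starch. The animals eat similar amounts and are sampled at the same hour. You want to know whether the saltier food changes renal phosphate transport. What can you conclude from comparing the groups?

You may spot that dihydrogen salt and think of acid. That worry belongs to experiments where its dose differs between groups, so that phosphate and acidity climb together. There you would blend monobasic and dibasic salts to match food pH. But look at our recipes: both contain the same 20 grams, and sodium chloride supplies no acidic protons. So go ahead, compare the group means, and report the effect of added salt. Dietary transport findings do vary between labs, so check yours in a second cohort before generalizing.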